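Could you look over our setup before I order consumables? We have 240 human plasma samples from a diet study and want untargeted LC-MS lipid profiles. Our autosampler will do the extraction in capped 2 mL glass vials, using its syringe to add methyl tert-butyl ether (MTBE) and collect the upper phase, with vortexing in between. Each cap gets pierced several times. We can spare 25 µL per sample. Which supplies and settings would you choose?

Most people would order PTFE/silicone septa, which reseal and look inert. However, repeated piercing fractures the PTFE, and vortexed MTBE then leaches the silicone. The resulting polysiloxanes can suppress lipid ions and waste fragmentation scans.

Order plain PTFE discs with no backing. Expect roughly a hundredfold less polysiloxane signal, depending on supplier and puncture count. Pair them with a conical side-port needle (point style 5), because blunt needles can core the discs and clog. The discs do not reseal, so hold waiting vials near 4°C and process them promptly.

1. Add labeled internal standards and bring 25 µL of plasma to 800 µL in 50% methanol.
2. Add 750 µL of MTBE, vortex, centrifuge, and collect about 520 µL of upper phase.
3. Repeat with 600 µL of pure MTBE, collecting about 860 µL. Adjust this to leave about 100 µL of organic phase.

Before using study samples, send blanks through every puncture and vortex, and look for peaks 74.019 Da apart. Weigh pierced vials to assess evaporation, then check recovery, linearity, precision, and carryover.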